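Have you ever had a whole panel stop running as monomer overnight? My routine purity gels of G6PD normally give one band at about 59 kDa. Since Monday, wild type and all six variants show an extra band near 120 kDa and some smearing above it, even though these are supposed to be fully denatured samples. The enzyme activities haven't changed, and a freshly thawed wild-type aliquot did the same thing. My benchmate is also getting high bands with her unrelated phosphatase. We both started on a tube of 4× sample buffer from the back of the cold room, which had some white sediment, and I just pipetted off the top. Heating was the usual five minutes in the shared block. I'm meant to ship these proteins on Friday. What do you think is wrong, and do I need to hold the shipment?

The sample buffer is almost certainly the problem, and I'd keep Friday's shipment booked while you confirm that with one gel. Unchanged activity, the same result from a fresh aliquot and your benchmate's trouble all point away from the proteins.

The white sediment is most likely SDS, which precipitates in the cold. Pipetting off the top would have left you heating your samples with too little detergent, allowing dimers and larger aggregates to persist or form. Warming the tube to about 37 °C and mixing until clear fixes that. However, any DTT or mercaptoethanol in an old tube may also have oxidized, and disulfide-linked chains give the same pattern, so I'd replace it. Use final concentrations of 2% SDS and 50 to 100 mM fresh DTT.

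Less likely, the shared block has been turned down or isn't reaching temperature. Check that it reaches about 95 °C with a thermometer in a tube of water, and use a boiling water bath if it doesn't.

Today, run wild type and one variant in the old and fresh buffers side by side, heated together for five minutes. Take the old buffer from the top as before, without warming it, and fill the remaining lanes with the other variants in fresh buffer. If fresh buffer restores the single 59 kDa band, ship, and use that gel as your purity record.

If the high bands survive, borrow buffer, a gel and running buffer from a lab whose gels look normal, and include a sample heated at 70 °C for ten minutes, which reduces heat-induced aggregation. I'd hold the shipment only if that also fails, and then just long enough to compare a size-exclusion run with an earlier trace, remembering that native G6PD normally forms dimers and tetramers.

From now on, keep the 4× buffer at room temperature without reductant and add DTT from frozen aliquots on the day.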